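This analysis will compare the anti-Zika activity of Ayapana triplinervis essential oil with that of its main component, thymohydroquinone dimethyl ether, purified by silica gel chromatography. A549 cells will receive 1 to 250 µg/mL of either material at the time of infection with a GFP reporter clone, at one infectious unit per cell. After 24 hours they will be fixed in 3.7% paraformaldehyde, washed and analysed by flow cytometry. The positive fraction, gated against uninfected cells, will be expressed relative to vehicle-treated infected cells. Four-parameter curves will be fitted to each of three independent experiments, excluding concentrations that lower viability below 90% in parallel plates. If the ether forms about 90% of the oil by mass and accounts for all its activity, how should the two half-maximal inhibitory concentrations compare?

We can start with the mass balance. Each microgram of oil delivers 0.9 micrograms of ether, so the oil needs about 1.11 times the mass concentration to supply the same active dose.

Now, what does this assay assume? Dilution curves in culture plates were built around compounds that dissolve and stay in the well. Our ether is lipophilic and somewhat volatile, so it can bind serum, enter plastic, evaporate or form droplets. At the top dose we are asking for roughly 1.3 mM, which may not all dissolve. The free concentration could therefore be well below the nominal one.

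To change our comparison, however, those losses must differ between the materials. We have the same molecule at nearly the same concentration, in the same medium, for the same time. The remaining tenth of the oil provides little extra solvent phase, and in an ideal droplet it would lower the ether's chemical activity by only roughly a tenth. A twofold difference is unlikely. With matched vehicle and mixing, and vehicle controls kept away from high-dose vapour, losses should shift both curves together.

We might also ask whether the readout distorts the ratio. One infectious unit per cell initially infects roughly 63% of cells, so the positive fraction isn't strictly proportional to surviving virus. That affects both curves equally, though. Likewise, the viability cutoff should trim them at similar doses, and we only need the retained points to span half inhibition.

We should expect nearly identical half-maximal concentrations, with the purified ether's about 0.9 times the oil's in µg/mL. If the oil gave 40 µg/mL, for example, the ether should give about 36. Three experiments will probably not resolve that gap, so overlapping estimates, or even a slightly reversed order, would fit the ether accounting for all the activity.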